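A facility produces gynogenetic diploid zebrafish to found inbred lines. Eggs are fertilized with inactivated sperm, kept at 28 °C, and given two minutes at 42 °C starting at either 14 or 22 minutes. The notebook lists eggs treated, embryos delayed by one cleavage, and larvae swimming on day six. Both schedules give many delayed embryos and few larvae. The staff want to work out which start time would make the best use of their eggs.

Every healthy larva in these records has passed two separate tests: its genome doubled, and it tolerated the heat.

1. Doubling occurs because heat blocks the second centrosome duplication while DNA replication continues. Early and late pulses both do this, producing a missed cleavage. For start time t, define S(t) as clean stalls divided by embryos treated.

2. Injury often appears later. Define N(t) as the fraction of clean stalls looking normal at one day, and B(t) as the fraction of those inflating swim bladders at five to seven days.

3. Each denominator is the preceding numerator, so yield per treated embryo is Y(t) = S(t) × N(t) × B(t). Maximizing S alone is safe only if N × B hardly varies with t.

4. In fact, health varies with the stage heated. Tolerance is poor during pronuclear convergence at 12–16 minutes, highest as fusion finishes near 18, and poor again as mitosis begins at 20–22. It recovers partly near 24. The reason is unknown, but the pattern makes 18 minutes the default.

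5. The facility's starts lie on either side of a peak about two minutes wide, so interpolation cannot reveal it. Local development may also shift by that much. Therefore, fix unheated, synchronized embryos every two minutes from 10 to 30, and find the end of fusion with DNA, α-tubulin and γ-tubulin stains.

6. Measure all three fractions at two-minute steps around that stage, including both old starts, over several clutches. Use mesh-bottomed tubes for abrupt transfers.

7. Sort at 35–45 and 50–60 minutes. Retain both one-cell and two-cell stalls, since either can develop normally, and reject irregular cleavage or acellular patches. Verify 50 chromosomes and no paternal marker.

8. Compare Y across starts. Support for the swim bladder advantage is thin, and gains per egg or in adult survival are unestablished, so these local counts should settle the choice.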